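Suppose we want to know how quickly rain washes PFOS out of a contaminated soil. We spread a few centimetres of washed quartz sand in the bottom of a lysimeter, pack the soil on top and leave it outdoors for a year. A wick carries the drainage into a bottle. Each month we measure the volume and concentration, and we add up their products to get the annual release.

That sum can be far too low. Drained sand contains air-water interfaces that capture PFOS, and each centimetre can delay breakthrough by roughly 65 mm of drainage. Five centimetres could hide a year's leaching. The figure rests on little evidence and could be wrong severalfold, but do the multiplication before building. Keep the delay below about a tenth of expected drainage, or replace the sand with stainless mesh on a perforated plate, an untested alternative. Compare PFOS with a conservative tracer under realistic unsaturated flow. Afterwards, extract any underlayer, pore water included, and count that PFOS as leached.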